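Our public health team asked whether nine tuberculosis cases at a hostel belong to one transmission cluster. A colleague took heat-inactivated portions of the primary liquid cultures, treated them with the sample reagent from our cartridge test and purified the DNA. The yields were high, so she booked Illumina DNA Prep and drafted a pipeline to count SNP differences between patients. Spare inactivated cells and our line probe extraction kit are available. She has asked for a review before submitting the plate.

Test the extracts with a roughly 600 bp mycobacterial PCR, alongside a known good extract, before submitting anything. Her reagent is Xpert buffer, whose extracts can show abundant DNA yet fail library preparation, even after CTAB purification. Without good libraries there will be no trustworthy SNP distances.

Plan to re-extract the spare cells with the line probe kit, GenoLyse. Its alkali might seem to rule out tagmentation, but purified extracts can perform comparably to CTAB. After saline washing and DNase treatment, lyse with the 95°C step lengthened to ten minutes. Clarify for ten minutes at 21,000 × g. To 190 µL of supernatant, add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Leave for an hour at −20°C, pellet for ten minutes at 4°C, rinse with 70% ethanol and dry. Redissolve in 20 µL of water and purify with 20 µL of AMPure XP beads.

Support for this route is still slim, and positive PCR guarantees nothing. Pilot a few cultures, checking library concentration, size, mapping and depth, before comparing patients.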